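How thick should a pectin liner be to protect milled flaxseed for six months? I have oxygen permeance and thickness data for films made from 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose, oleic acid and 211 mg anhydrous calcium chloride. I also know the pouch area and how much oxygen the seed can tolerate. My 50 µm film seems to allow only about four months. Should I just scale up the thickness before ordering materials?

Recast with 354 mg of anhydrous calcium propionate in place of the chloride before you settle on a thickness. Both provide 1.9 mmol of calcium, but chloride leaves the mixture near pH 3.5, with half of pectin's carboxyl groups protonated. Propionate brings it to around 4.8 and tends to give a tighter oxygen barrier, probably through additional calcium crosslinks. Sizing from your present data could therefore commit you to more material than you need.

Labs do not all find this benefit, so measure replicate films of both recipes at your storage temperature and humidity. For each, calculate permeability P as permeance times thickness. Then estimate:

Required thickness = P × A × Δp × t / N.

Here A is pouch area, Δp is the oxygen partial pressure difference, t is storage time and N is the tolerable oxygen uptake in moles. Use SI units throughout.

Use only your measured P, since moisture weakens the barrier and may alter the gain. Either liner will need separate protection against water vapor.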